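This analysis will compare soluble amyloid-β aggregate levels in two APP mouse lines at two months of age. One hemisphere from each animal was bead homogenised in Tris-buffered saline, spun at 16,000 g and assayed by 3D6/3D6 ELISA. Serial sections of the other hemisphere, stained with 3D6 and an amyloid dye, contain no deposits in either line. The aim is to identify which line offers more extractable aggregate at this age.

We will rank the lines directly by dilution-corrected ELISA concentration, reporting the difference with a confidence interval. In aged brain, plaque compactness would complicate this reading. Diffuse deposits probably disperse into a 16,000 g supernatant, so a line with less total Aβ and fewer small oligomers can lead at that force and trail at 100,000 g. These animals have no deposits to disperse, including the diffuse kind that 3D6 would reveal. The standard comparison therefore answers the question, and no additional spin or adjustment for plaque type is planned.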